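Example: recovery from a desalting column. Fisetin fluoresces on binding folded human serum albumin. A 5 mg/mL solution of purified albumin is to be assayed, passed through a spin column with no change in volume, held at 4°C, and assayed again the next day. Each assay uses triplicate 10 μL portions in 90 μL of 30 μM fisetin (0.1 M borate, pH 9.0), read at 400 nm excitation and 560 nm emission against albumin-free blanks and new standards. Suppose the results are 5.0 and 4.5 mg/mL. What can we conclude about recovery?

Let's start with what we are comparing. Recovery is concentration times volume after the column, divided by the same product before it. The volume is unchanged, so we have 4.5 divided by 5.0, provided a milligram of albumin reads the same on both days. Our wells contain roughly 7 µM albumin and 27 µM fisetin, so dye is in excess, and the standards account for any curvature in the response.

One difference is that the second sample has spent a night in the fridge while its standards are new. If storage unfolded or aggregated it, that error would not cancel. To explain the whole drop, though, about a tenth of the albumin would have to lose its binding ability overnight. Albumin is a very soluble protein stabilised by seventeen disulfides, and at 4°C it meets neither ice surfaces nor freeze concentration. We expect negligible change in a day.

The column also changes the sample's buffer, and fisetin fluorescence depends on pH. But we dilute each portion tenfold into 0.1 M borate, which largely sets the pH and ionic conditions. We would need a strongly buffered starting solution or an interfering additive to produce a 10% shift, and nothing here suggests either.

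Finally, the lamp or the dye solution could differ between days. Those changes affect samples and that day's standards alike, so they do cancel, while the blanks remove the free dye's background.

We can conclude that recovery is about 90%, within the precision of the assay. Strictly, we have measured folded, fisetin-binding albumin, but here that is a good measure of total albumin. The missing 0.5 mg per mL is most likely ordinary loss on the column and in handling.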